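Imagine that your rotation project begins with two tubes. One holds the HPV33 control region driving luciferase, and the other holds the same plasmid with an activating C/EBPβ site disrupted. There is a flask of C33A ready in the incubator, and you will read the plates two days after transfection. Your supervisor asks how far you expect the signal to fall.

Show that your cells activate through that site before you promise any decrease. For C33A, your best guess is hardly any change, even though HeLa can give you about fourfold. Why? Perhaps because C/EBPβ gets help from BRM and BRG1, and C33A has little of either. Flooding the cells with the factor may raise the signal, but it could do so by another route.

This rests on modest evidence, and not every lab agrees. So put both plasmids into both lines, include a proven activating-site mutant, and compare the ratios yourselves.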